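A biochemist making a protein in red blood cell precursor lysate would naturally assume that the lysate simply builds it. But resident enzymes can add phosphates too. Transferred to frog egg extract, the protein then reaches a destruction-resistant state sooner, and its degradable share is underestimated.

The general difficulty is that a reagent contains more than the activity for which it was chosen. Its other contents can change a sample before the measurement begins.

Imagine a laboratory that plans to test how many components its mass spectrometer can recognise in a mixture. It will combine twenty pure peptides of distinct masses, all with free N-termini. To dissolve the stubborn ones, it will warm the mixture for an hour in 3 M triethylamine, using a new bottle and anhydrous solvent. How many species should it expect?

Twenty is right only if dissolving does nothing else. The triethylamine resembles the lysate in that it may have a reactive passenger, and every peptide offers a place for it to attach. The count would then run high while the original signals weakened, and a perfectly good instrument might be accused of inventing peaks.

The passenger is acetaldehyde, which new bottles and dry solvents do not exclude. It joins a peptide's N-terminus with loss of water, adding 26.016 daltons. One such partner per peptide would make forty species, though some may be too faint to see. Whereas the biochemist removes phosphates afterwards, this laboratory should intercept the aldehyde beforehand. It should add about eight molecules of n-propylamine per hundred of triethylamine, wait 20 minutes at room temperature, and only then introduce the peptides. Compared with an untreated run, the heavier partners should fade or vanish.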